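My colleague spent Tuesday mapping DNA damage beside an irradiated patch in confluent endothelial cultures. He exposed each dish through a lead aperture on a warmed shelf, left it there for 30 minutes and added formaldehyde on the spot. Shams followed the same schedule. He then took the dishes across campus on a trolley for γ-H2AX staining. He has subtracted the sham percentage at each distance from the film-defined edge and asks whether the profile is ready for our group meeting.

The usual first choice is to plot the sham-subtracted percentages against distance, and that is right here.

A trolley ride would matter if it came between irradiation and fixation. Living cells appear to pass on and renew the bystander signal, and stirring their medium may dilute the messengers involved, lowering distant damage. His cells were fixed where they were irradiated, before they travelled. Signalling had already ended, so the journey could not weaken it. He needs no transport comparison and no warning about underestimation.

He should go ahead with 100 × positive nuclei / total nuclei in each bin, minus the corresponding sham percentage, and show the variation among independent dishes. The ordinary checks still apply. Low-magnification scoring should agree with foci measurements at high magnification, and a dose at the film's detection limit should produce no response. With those in place, he can present the profile as the bystander response at 30 minutes.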